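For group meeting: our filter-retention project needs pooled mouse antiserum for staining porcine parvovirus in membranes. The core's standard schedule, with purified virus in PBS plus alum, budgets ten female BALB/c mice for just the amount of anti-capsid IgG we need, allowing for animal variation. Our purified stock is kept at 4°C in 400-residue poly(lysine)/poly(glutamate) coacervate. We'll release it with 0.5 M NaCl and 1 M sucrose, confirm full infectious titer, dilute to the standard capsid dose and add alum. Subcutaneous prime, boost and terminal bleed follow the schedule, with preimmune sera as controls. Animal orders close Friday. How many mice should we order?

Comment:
The core's figure of ten already covers variation between animals, but it leaves nothing for a weaker immunogen, so we need to ask whether our injection will really match virus in PBS plus alum. Capsid damage seems unlikely. Parvoviruses are rugged, have no envelope and tolerate salt and sugar well, and full infectious titer would show that their surfaces survived. The NaCl and sucrose themselves fall with dilution and diffuse quickly from an injection site, so they should have little effect on the response.

The polypeptides are harder to dismiss, because releasing the virus leaves both of them in the tube. Salt loosens the coacervate by screening charge, and diluting toward physiological strength restores the attraction. Chains of 400 residues can associate even when quite dilute, so they could recapture capsids without obvious cloudiness. Polyglutamate could also compete with virus for positively charged aluminum hydroxide. Our titer would reveal neither effect, since it is read at enormous dilution, on cells, without alum.

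Could the carryover help instead? Polycations and depots sometimes strengthen responses, but covered epitopes and poorer adsorption could weaken this one, and we cannot calculate the balance. We might also raise antibodies against the polymer complexes, which preimmune sera would not control for. A shortfall is therefore a real risk, and we might only discover it after the terminal bleed. Ordering fifteen or twenty would mean spending animals on a guess about its size.

Fortunately, a capsid of several megadaltons is separable from chains of tens of kilodaltons. We will run the released stock through a large-pore size-exclusion column while the salt is still high, and only then exchange into PBS and set the dose from recovered capsid. Before priming, we will spin down a trial alum mixture to confirm that the capsid adsorbs. With that material we are fairly confident the core's budget applies, so we will order ten mice on Friday and immunize them only with virus cleared of polymer.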